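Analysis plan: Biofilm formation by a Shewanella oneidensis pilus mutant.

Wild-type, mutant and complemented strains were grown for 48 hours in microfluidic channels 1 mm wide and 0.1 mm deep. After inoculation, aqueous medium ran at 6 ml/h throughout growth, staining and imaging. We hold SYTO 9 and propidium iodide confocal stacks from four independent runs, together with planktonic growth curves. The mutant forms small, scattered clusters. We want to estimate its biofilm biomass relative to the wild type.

We will analyse the stacks as acquired. Sparse clusters can mislead when the growth flow exerts only about a millipascal, because unattached cells then linger and inflate a weak strain's biomass. Such experiments need a faster flush before imaging.

Our channels are much shallower than that situation implies. Wall shear stress is approximately 6μQ/(wh²). With a viscosity of 0.001 Pa·s, a flow of 1.7 × 10⁻⁹ m³/s, a width of 0.001 m and a depth of 0.0001 m, it is about 1 Pa. The clusters have held on under roughly a thousand times that gentle stress, so no additional flush is needed.

We will apply one thresholding procedure to all stacks, calculate biovolume per unit area, and average fields within each channel. We will report the mutant to wild-type ratio with a confidence interval, treating independent runs as replicates. The membrane-damaged fraction, planktonic growth and complementation will be reported alongside it. Lower biomass in viable clusters will be interpreted as reduced biofilm formation at this shear stress.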